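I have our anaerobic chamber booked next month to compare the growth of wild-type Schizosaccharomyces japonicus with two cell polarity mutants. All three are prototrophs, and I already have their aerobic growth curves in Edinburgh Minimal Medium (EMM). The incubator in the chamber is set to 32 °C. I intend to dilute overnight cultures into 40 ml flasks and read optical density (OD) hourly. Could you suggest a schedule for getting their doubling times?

First, pilot the wild type in EMM in your chamber at 32 °C. This yeast grows anaerobically without added sterols and can approach aerobic rates in EMM at 37 °C. However, laboratories get different results in EMM, and nobody has established whether temperature is responsible.

Grow aerobic overnights at 30 °C in EMM and in yeast extract with supplements (YES). Inside the chamber, preculture each in the same medium, purged of oxygen, to the end of exponential phase. Only then inoculate the measurement flasks, because lipids made in air can support a few misleading divisions.

Run both media with and without air. Include anaerobic *S. pombe*, whose sustained growth would suggest oxygen contamination.

If EMM supports continued growth, keep it. If the wild type grows in aerobic EMM and anaerobic YES but stalls in anaerobic EMM, switch to YES or buffered, supplemented yeast nitrogen base, and repeat your aerobic curves to match.

Fit ln(OD) against time during exponential growth to get the slope μ. Doubling time is ln(2)/μ. Build your schedule around that and the pilot's lag and plateau.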